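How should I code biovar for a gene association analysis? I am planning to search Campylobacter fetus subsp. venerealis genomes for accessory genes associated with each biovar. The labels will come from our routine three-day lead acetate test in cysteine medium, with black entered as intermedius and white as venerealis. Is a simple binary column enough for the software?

Your three-day cutoff is what stands out. Some intermedius isolates are still white then, so they would land in your venerealis group and blur real associations. Read the negatives again on day five, by which time most of those will have blackened.

Confirm the subspecies beforehand with nahE plus ISCfe1 PCR, ideally using ISC2 primers. Give persistent negatives an L-cysteine transporter PCR, where 310 bp indicates venerealis and 714 bp favours intermedius without proving H2S production. Keep the strip results separately, and fill your binary column from these final assignments.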